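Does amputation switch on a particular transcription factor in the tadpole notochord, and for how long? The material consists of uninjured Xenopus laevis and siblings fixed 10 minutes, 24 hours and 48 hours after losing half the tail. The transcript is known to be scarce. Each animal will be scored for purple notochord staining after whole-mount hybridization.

Tune the protocol on the 24-hour and 48-hour tails before scoring anything. The reason follows from how color forms.

Roughly, signal before saturation is proportional to transcript × access × development time. Access is low in an uninjured notochord, high after cutting, and low again beneath wound epithelium. With transcript and development held constant, signal thus rises and falls just as an induced gene would. Uniform handling leaves this distortion in place.

To lift sealed samples above the detection threshold, increase access and time. Use proteinase K for 15 minutes, piloting from 10 µg/mL at room temperature and checking that the blastema stays intact. Run each wash in PBS with 0.2% Tween for 10 minutes. Allow about 24 hours in BM Purple with levamisole, or less if sense controls darken.

Next, vary access alone by cutting uninjured tails after fixation. Antisense-specific staining there must reflect transcript that preceded injury.

The recipe has only narrow, qualitative support, and access may still differ. Establish real rises or falls by probing sections.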